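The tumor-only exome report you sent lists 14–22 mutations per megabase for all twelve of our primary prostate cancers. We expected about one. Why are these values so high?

Most of the excess is probably inherited variation. Without a matched normal, a few hundred rare germline coding variants per patient survive population filtering, and 14–22 per megabase is about 500–750 calls across a 35 Mb exome. True hypermutation affects only a few percent of primary prostate cancers, so these values should not be read as high tumor mutation burden.

I would consider three causes, in this order:

- Residual germline variants cluster near 50% or 100% allele fraction. Refilter against current gnomAD exomes and genomes at 0.01–0.1%, using the highest frequency across ancestry groups, and confirm that the database matches the genome build. Even common alleles can be missing from an older release and pass as rare. Add a local population database if one fits your patients. Then use PureCN to classify the remainder from purity and copy number.
- Technical artifacts usually sit below 10% allele fraction, with C>T changes from formalin or G>T changes from oxidation. Apply Mutect2's orientation bias model and a panel of normals, and require about 20× depth, five supporting reads and a 5–10% allele fraction.
- The calculation may be inflated. Count only passing, nonsynonymous coding calls, and divide by the adequately covered coding territory from which they came.

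The quickest way to separate these is to plot allele fractions for each tumor, colored by substitution type and presence in gnomAD. Prostate samples often have modest purity, so real somatic mutations tend to fall well below the germline peak. Also count identical variants across patients, since sharing outside known hotspots such as those in SPOP points to missed polymorphisms or systematic artifacts.

Even careful filtering often leaves tumor-only estimates a few mutations per megabase too high, especially for underrepresented ancestries. The definitive fix is sequencing blood, saliva or benign tissue, and uninvolved lymph nodes from the prostatectomy work well. Just two or three pairs would confirm the cause. If normals are unavailable, report drivers and copy number, and label burden as unreliable.

Any tumor that remains an outlier deserves mismatch repair staining or microsatellite instability testing. Review BRCA2, ATM and mismatch repair variants before discarding germline calls, because they may matter clinically.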